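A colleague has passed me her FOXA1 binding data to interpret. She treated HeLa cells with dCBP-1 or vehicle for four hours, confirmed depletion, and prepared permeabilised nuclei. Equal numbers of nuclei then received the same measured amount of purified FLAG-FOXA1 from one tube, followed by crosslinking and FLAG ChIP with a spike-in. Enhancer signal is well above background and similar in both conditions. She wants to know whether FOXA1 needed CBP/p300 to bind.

I would worry if the cells had made the tagged protein from a doxycycline-responsive construct. The degrader could then have raised its expression and covered up weaker binding, and I would need to adjust induction in each arm. But she pipetted in equal amounts of purified FOXA1, so the drug had no way to alter its production.

I will make the ordinary comparison of normalised enhancer signal across replicates. If the similarity holds, I will tell her that CBP/p300 is largely dispensable for FOXA1 binding in these nuclei at the concentration she used.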